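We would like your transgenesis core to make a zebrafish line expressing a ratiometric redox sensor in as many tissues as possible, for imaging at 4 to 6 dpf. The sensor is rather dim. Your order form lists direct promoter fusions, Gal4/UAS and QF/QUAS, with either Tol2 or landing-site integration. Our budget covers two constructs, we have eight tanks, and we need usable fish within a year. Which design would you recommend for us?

We recommend a direct fusion of the ubiquitin promoter (ubi, also called ubb) to your sensor, integrated with Tol2. It gives broad expression at 4 to 6 dpf from one transgene, and Tol2 provides a range of insertions from which to pick the brightest. We'd spend the second construct on the same sensor under actb2, since the promoters differ in tissue coverage. Both should be codon-optimised for zebrafish, without a fluorescent marker that overlaps your channels.

The alternatives suit different priorities:

- A landing site gives more reproducible expression and is better for comparing sensor variants, but a single copy may be too dim.
- QF/QUAS, using a driver without QF's toxic middle domain, is our fallback if you need amplification. It resists silencing better than UAS, but takes both constructs and can be toxic when expressed everywhere, so the lines that survive may be dim.
- Gal4/UAS is best for using existing tissue-specific drivers. Ubiquitous Gal4 drivers can be too toxic to yield founders, and UAS silencing makes expression patchy over generations.

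The year would run roughly as follows:

- In months 1 and 2, we clone and inject about 15 to 25 pg of plasmid with 25 pg of transposase mRNA, raising the brightest healthy larvae in two tanks per construct.
- In months 5 and 6, we outcross and screen for founders. You can begin imaging their F1 larvae, while the best three or four families fill the remaining tanks.
- In months 9 and 10, those fish give F2 larvae for experiments, ideally from parents transmitting to half their offspring, which suggests a single locus.

Before we raise anything, image injected larvae at 5 dpf on your own microscope. Check both channels against uninjected siblings, since yolk and gut autofluorescence can distort a dim ratio, and confirm a response to an oxidant and a reductant. Mosaic cells are often brighter than stable ones, so a marginal signal here is the cue to consider amplification. It is therefore worth testing ubi before ordering the second construct.

We'd also use a nacre or casper background, because PTU can interfere with redox biology.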